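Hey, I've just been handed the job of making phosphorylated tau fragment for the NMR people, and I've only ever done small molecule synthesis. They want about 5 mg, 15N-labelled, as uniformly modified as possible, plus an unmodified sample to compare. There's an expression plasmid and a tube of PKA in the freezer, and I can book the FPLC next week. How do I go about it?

Make one batch of labelled protein, split it, and phosphorylate one portion with PKA. First ask which sites they need and whether 5 mg means each sample, since PKA modifies Ser214 readily but other sites slowly and incompletely.

Borrow a biologist for the first culture. Grow transformed BL21(DE3) in 2 to 4 L of M9 with 1 g/L 15N ammonium chloride and the plasmid's antibiotic. At OD600 0.7, add 0.5 mM IPTG for three to four hours at 37 °C. Sonicate with protease inhibitors, heat at 80 °C for 15 minutes and centrifuge. Tau stays soluble, but skip heating if it has a folded fusion partner. Most fragments then purify by cation exchange at pH 6.5 with a salt gradient.

Test the PKA, which should be the catalytic subunit, on 50 µg now. Try 100 µM tau, 1 µM PKA, 2 mM neutralised ATP, 10 mM MgCl2 and 2 mM DTT in 50 mM HEPES pH 7.5 at 30 °C. Follow by LC-MS, at 80 Da per phosphate, adding enzyme and ATP until the pattern stops changing.

Scale up, treating the control identically without PKA. Heat to stop, separate phosphoforms by a shallow cation exchange gradient, and exchange both into the same NMR buffer. Collect every fraction and monitor at 214 nm, because tau barely absorbs at 280.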